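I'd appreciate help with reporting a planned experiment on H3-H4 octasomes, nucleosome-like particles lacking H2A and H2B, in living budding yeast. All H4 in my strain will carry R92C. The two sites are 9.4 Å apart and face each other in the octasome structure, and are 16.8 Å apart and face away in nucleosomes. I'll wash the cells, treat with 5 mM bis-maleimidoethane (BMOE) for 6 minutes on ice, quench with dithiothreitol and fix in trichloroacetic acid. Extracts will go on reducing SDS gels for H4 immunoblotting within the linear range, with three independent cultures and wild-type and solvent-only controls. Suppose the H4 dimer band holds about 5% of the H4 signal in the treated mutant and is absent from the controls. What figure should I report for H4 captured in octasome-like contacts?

I'll start with an H4 molecule in the cell. Its cysteine can stay unreacted, take up a BMOE whose other end is lost to glutathione or quencher, or become bridged to a neighbour. Only the last outcome moves it out of the monomer band.

Could that neighbour be the other H4 in an ordinary nucleosome? Nucleosomes are so abundant that even inefficient bridging would matter. But BMOE spans only about 8 Å, and even allowing for the side chains, sites 16.8 Å apart and facing away would need substantial distortion. I doubt that would happen in roughly one nucleosome in twenty during six minutes on ice. The 9.4 Å facing pair is a much better substrate.

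Next I ask whether dimers could appear or vanish afterwards. Dithiothreitol consumes the remaining maleimide, and acid stops thiol chemistry while precipitating both forms. The thioether bridges survive the reducing gel, whereas disulfides do not. I see no reason for a large transfer or antibody bias between these small species. Each dimer carries two H4 epitopes, so its share of signal already equals its share of H4 molecules and needs no halving or doubling.

What stays behind in the monomer band includes contacts that failed to crosslink and the octasome's two H4 copies outside this interface. That limits what I can infer about particle numbers, but leaves the captured fraction intact.

I would report about 5% of total H4 captured as crosslinked dimers consistent with octasome-like contacts, with the spread across cultures. I would not convert that into a percentage of nucleosomes that are octasomes.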